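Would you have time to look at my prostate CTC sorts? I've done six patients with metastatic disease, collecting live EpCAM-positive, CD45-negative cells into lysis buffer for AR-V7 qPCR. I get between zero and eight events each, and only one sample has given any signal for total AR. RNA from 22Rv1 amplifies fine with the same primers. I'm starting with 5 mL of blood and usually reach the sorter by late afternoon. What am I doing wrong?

My best bet is that too little intact tumor RNA is reaching the PCR. Zero to eight events is plausible from 5 mL, but some may be debris, and waiting until late afternoon costs RNA. Bulk 22Rv1 RNA validates the primers but says little about your workflow at this input.

Aim for 10 to 20 mL in EDTA, processed within two to four hours. Enrich by CD45 depletion, add a nuclear dye such as Hoechst, and sort with a 100 µm nozzle into about 5 µL of RT-compatible lysis buffer containing RNase inhibitor. Spin down and freeze immediately. Skip column extraction, reverse transcribe the whole lysate, and preamplify AR, AR-V7, KLK3 and a housekeeping gene for 14 to 18 cycles.

Before another patient, sort 1, 5 and 20 22Rv1 cells directly into buffer. Also recover matching numbers from spiked healthy blood, both fresh and after your usual delay. Failed direct sorts implicate droplet alignment or chemistry, failed fresh spikes implicate processing, and failure only after waiting implicates timing. Include unspiked blood to reveal false events.

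If those all work, prioritize patients with progressing castration-resistant disease, or try bead capture with AdnaTest. Your gate and depletion can also lose CTCs that carry CD45, which ordinary spikes won't reveal. How much this matters in prostate cancer is uncertain, so if yields stay low, sort EpCAM-positive, CD45-positive cells separately from an undepleted sample and test for AR and KLK3 alongside healthy blood.

Report samples without detectable AR as unevaluable for AR-V7.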